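# Buffer mycosubtilin flasks with MOPS rather than MES

MES buffer suppresses mycosubtilin production by *Bacillus subtilis* ATCC 6633 in shake flasks of Landy medium at 30 °C. Its pKa makes it a natural choice for cultures starting at pH 6.5, but with 100 mM MES, expect roughly a sixth of the titer you would get with 100 mM MOPS. Differences in pH drift may contribute to that gap, but the reagent inhibits production even at constant pH. Whether MES itself or a contaminant is responsible is unknown. A pH screen that uses MES only for the acidic conditions can therefore make low pH look falsely poor.

1. Buffer the medium with 100 mM MOPS (20.9 g/L of the free acid) and leave out MES. Expect pH to drift by just under one unit, slightly more than with MES.

2. Start at pH 6.5, which gives more mycosubtilin than pH 7.0. If you screen other starting values, use MOPS throughout and track pH, because MOPS buffers weakly near pH 6.

3. Measure mycosubtilin and surfactin separately, continuing beyond 48 hours, as a workable way to choose a harvest time. With MOPS at pH 6.5, mycosubtilin holds up in stationary phase, but surfactin climbs steeply after about two days and can overtake it. With MES, no buffer or MOPS at pH 7.0, mycosubtilin and biomass fall during stationary phase. Surfactin stays low both with MES and without buffer, so low surfactin alone does not indicate inhibition.

It isn't established whether the same MES penalty applies to other strains, media, starting pH values or reagent lots, or to lower concentrations or buffer blends.

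To keep MES or work in another system, compare replicate flasks containing 100 mM MES, 100 mM MOPS or no buffer, all starting at pH 6.5. Track pH, biomass and each lipopeptide for at least 72 hours. If MES matches or beats both alternatives in peak titer and product per biomass, keep it. Otherwise, use the better alternative. This reveals a penalty but not its cause, which requires comparing pH-controlled cultures with and without MES.

Choosing MES by pKa remains reasonable for harvested, cell-free lipopeptides, where there is no production to suppress. For a quick mycosubtilin-rich sample with little surfactin, grow this strain in unbuffered Landy medium starting at pH 7.0 and harvest at 48 hours. If pH must stay constant, a reactor titrated to pH 6.5 with 3 M potassium hydroxide or 3 M sulfuric acid needs neither buffer and is workable, though not shown to outperform buffered flasks. For mycosubtilin yield in shake flasks, use 100 mM MOPS and start at pH 6.5.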